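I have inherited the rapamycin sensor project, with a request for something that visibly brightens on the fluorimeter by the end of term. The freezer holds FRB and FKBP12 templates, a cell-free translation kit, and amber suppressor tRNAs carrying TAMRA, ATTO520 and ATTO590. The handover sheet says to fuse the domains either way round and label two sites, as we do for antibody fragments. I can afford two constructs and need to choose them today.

What would make this protein brighten? Tryptophans have to quench the dye, and rapamycin has to interrupt some of that contact. Then the order cannot be arbitrary. FRB has four tryptophans against one in FKBP12, so I want FRB next to the dye.

Do I want two labels? They would help if binding pulled them apart, but I have no reason to expect that here. A mid-linker dye could stay paired with the terminal one throughout, costing me response as well as full-length protein. I will use one.

My first construct will be an N-terminal amber tag carrying ATTO520, eight flexible residues, FRB, fifteen flexible residues, FKBP12, and a C-terminal purification tag. The second will reverse the domains, since the explanation is inferred and I would like my own check.

I will record F0 with solvent, Fsat with 1 µM rapamycin, and Fden in 7 M guanidine hydrochloride with 100 mM DTT, all at matched concentration. I will report Fsat/F0 as the response. Fden/F0 is only the ceiling.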